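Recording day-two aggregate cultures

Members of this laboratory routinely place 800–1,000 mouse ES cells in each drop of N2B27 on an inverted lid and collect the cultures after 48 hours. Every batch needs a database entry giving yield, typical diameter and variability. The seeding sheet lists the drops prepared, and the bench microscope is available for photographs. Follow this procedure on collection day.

The collected population arises from drops that usually each hold several aggregates, some large and some small. The seeding sheet alone therefore cannot give yield or size, as it could for serum/LIF drops or round-bottomed N2B27 wells, which form single aggregates.

1. Photograph roughly ten drops while they still hang, and calculate aggregates per drop, k. This matters most, because pooling erases the information and prior evidence is scant.
2. Multiply drop number by k and by the fraction recovered to establish the expected yield.
3. Divide cells per drop by k. Treat this as a ceiling on mean starting cell number, since some cells never join an aggregate.
4. Select magnification, fields and debris limit from the photographs. Dismissing small aggregates as satellites makes batches seem larger in diameter and more even.
5. Count the pool and compare it with step 2, because a marked shortage can reveal losses, fusion or a harsh limit.
6. Enter each drop's count and every diameter, since an average hides the spread.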